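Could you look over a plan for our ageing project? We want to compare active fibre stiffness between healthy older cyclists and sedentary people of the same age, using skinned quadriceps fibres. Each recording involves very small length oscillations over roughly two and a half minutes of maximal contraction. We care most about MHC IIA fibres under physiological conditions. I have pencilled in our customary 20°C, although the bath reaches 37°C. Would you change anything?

I would record at 37°C. Cool baths are customary because fast fibres supposedly cannot tolerate warmth, but that appears to depend on the protocol, and cool results may not hold in the body. Clip each fibre on glutaraldehyde-fixed ends, give it one maximal contraction at 15°C, relax it, and then warm it. Hold oscillations to 0.05% of its length. With these precautions together, roughly 95% of both MHC I and IIA fibres should remain usable, so divide your target by 0.95. This is not widely replicated, so monitor each group and exclude fibres whose tension drops more than 10%.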